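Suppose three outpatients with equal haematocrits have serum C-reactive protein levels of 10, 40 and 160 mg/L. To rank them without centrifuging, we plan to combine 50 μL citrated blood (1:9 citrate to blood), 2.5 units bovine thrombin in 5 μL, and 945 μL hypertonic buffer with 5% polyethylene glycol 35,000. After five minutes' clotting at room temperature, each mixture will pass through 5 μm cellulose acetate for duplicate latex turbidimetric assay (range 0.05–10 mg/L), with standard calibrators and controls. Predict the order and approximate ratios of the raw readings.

I start from what latex turbidimetry was designed for: clear serum or plasma, with soluble CRP and few other scattering particles. Does this filtrate qualify? Thrombin clots the fibrinogen, the polymer encourages cells to aggregate, and the filter should retain the clot and aggregates. Any slight residual haze is largely removed from the result because the assay measures a change in turbidity.

Could CRP be lost along the way? Polyethylene glycol at 5% preferentially precipitates very large or poorly soluble proteins. CRP is a soluble protein of about 115 kDa, here at a few mg/L or less, so I expect it to stay dissolved. Cellulose acetate binds little protein, and citrate and high salt discourage CRP binding to cell debris. A common fractional loss would preserve the ratios anyway, while reversing neighbours would require a fourfold difference in recovery.

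The polymer could also enhance agglutination, and salt could weaken it. However, the sample is normally diluted many times into assay reagent, and all three share the same matrix. I might see a modest bias against standard calibrators, but nothing approaching the spacing between patients.

For the amounts, 50 μL of citrated blood contains 45 μL of blood, or about 27 μL of plasma at an assumed haematocrit of 40%. In roughly 980 μL of liquid, that is a 36-fold dilution.

I therefore predict raw readings of roughly 0.3, 1.1 and 4.4 mg/L for the 10, 40 and 160 mg/L patients respectively. All are within range, the ratios should be about 1:4:16, and the ranking should be correct.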